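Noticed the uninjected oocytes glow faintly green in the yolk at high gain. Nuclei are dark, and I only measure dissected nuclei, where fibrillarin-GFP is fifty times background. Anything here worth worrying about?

No, that's normal. Yolk is autofluorescent in the green channel, so a faint glow at high gain is expected in uninjected oocytes. Dissection removes the yolk from what you measure, your control nuclei are dark, and a signal fifty times background leaves you plenty of margin.

Carry on as you are. Just clear off any yolk clinging to the nuclei, and keep imaging a few uninjected nuclei from each frog at the same settings for background subtraction.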